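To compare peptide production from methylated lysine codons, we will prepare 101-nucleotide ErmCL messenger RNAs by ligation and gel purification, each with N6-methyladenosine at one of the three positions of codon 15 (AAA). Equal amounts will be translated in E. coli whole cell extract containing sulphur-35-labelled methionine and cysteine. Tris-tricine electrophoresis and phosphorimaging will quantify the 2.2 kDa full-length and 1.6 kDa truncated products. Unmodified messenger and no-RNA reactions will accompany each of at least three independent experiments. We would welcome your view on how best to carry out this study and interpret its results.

Let's draw what sets band intensity: how much template survives, how often ribosomes start, and how often they get past codon 15. We want the last of these, so we should ask whether the methyl group could change the first.

The extract contains nucleases, and a short RNA will decay. But to mislead us, one methyl group in 101 nucleotides would have to change that decay substantially, roughly halving the functional lifetime to mimic a twofold loss. E. coli lacks the reader-driven decay pathway that acts on N6-methyladenosine in eukaryotes, and altering one cleavage site leaves many others untouched. Any large difference is more likely to follow from ribosome stalling than to imitate it. We also have an internal check, since simple template loss should lower both products together, whereas a block at codon 15 shifts signal from 2.2 to 1.6 kDa.

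Next, will we see every stalled chain? Some may remain attached to tRNA and run much higher, while others may be tagged by tmRNA or degraded. That could make the short band underestimate stalling, but it would not erase the loss of full-length product. A mild alkaline or RNase treatment before loading will bring tRNA-bound chains back down the gel.

So we can go ahead as planned. We should make the unmodified message by the same ligation route, use a reaction time over which product is still accumulating, subtract the no-RNA background, and fix and dry the gels promptly to retain these small peptides. For each position, we report full-length yield relative to unmodified message and the truncated fraction, allowing for any difference in labelled residues. Less full-length peptide with more 1.6 kDa product means that methylation impedes decoding at codon 15, and comparing the three messages ranks the positions. Only if both bands fall together would we need an RNA decay time course.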